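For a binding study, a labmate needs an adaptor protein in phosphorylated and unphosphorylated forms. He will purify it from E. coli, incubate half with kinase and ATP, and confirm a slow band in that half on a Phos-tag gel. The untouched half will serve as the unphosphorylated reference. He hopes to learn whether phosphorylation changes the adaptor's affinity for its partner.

Most people would trust the untouched half, yet protein from E. coli can arrive phosphorylated even without a kinase domain. If his does, the slow band would not prove that his kinase worked, and his reference could mask a binding difference.

He should first compare the purified adaptor with and without alkaline phosphatase on a Phos-tag gel. If a slow band turns fast, he should treat the whole batch and remove the phosphatase before splitting it. A time-zero lane will reveal any shift that lingers. He should measure binding only once the kinase-treated half clearly exceeds that baseline.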